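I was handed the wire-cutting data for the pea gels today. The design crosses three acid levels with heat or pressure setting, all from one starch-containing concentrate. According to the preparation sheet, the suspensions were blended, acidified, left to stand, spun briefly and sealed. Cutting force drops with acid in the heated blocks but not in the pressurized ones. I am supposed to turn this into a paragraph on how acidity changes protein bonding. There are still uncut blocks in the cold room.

Any test that breaks a gel responds to its defects as well as its bonding, and a wire is no exception. These suspensions could have gelled weakly while standing with acid, keeping their air through the spin. Heat would then coarsen the bubbles and pressure would shrink them. My wire may have been passing through gaps.

I'll cut spare blocks from all six treatments and photograph the exposed surfaces. I also need a measurement that breaks nothing, so I'll run a strain sweep on a rough plate and compare linear-range G′, the storage modulus, at 1 rad/s.

If G′ stays level as gaps grow and cutting force falls, I'll write that defects are the likely cause. If G′ falls with the force and the surfaces are unbroken, I can suggest a weaker network.

Photographs won't prove causation, since acid might also produce coarse aggregates. If I find gaps, I'll request a batch degassed before gentle acidification. I don't know that this will work, so I'll inspect its interior before interpreting its cutting force.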